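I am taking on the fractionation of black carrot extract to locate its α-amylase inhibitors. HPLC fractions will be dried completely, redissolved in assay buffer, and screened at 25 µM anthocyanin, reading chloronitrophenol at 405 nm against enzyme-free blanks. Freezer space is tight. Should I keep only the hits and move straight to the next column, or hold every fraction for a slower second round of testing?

Acetonitrile could upset the enzyme, but complete drying removes it.

The riskier part is discarding samples on a signal that the samples themselves might modify. Something that slows a reaction while making its product more conspicuous can appear to do nothing. Blanking tells me only how that sample looks before any product exists.

Black carrot fractions can give this kind of false negative even after HPLC, with apparent chloronitrophenol release inflated enough to cancel inhibition of around 10–25%. Co-eluting compounds may be responsible, but that has not been established. I could pour the very inhibitor I want into the waste. Since other groups get varying results, I cannot assume either that my nulls are real or that they all hide something.

I will hold everything and check the negatives by single-injection calorimetry before prioritising. That means about 1 mM substrate at 37 °C, with or without a fraction at 100 µM, and enzyme injected to about 5 nM. Any fraction that lowers initial power and stretches out the reaction, with total heat preserved, gets rerun at 25 µM. If it still inhibits where the plate showed nothing, calorimetry will decide what goes onto the next column.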